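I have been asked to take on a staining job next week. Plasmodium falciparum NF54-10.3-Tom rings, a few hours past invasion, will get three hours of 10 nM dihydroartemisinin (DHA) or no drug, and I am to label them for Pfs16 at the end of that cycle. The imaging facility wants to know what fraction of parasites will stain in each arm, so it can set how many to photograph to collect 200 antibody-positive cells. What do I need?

This combination makes me pause, because a mild DHA pulse on these young rings lifts the same-cycle Pfs16 fraction while reporter and Giemsa counts remain roughly flat. That causes trouble when someone reads the stain as sexual conversion. For that question I would want day-4 gametocytes or an independent reporter.

But the facility is asking how many parasites stain. A positive cell counts towards its 200 whether or not it would ever have become a gametocyte. The stain measures exactly the quantity requested, and following the cultures to day 4 could not change the answer.

So I need the ordinary preparation. I will wash out the drug, add 80 nM ML10 to both arms from 30–35 hours after invasion to prevent egress, and smear at 48–53 hours. I will stain the slides together and score them against the same threshold. For each arm, the figure is 100 × Pfs16-positive parasites / all parasites scored.

I will go ahead with staining alone and send the facility the two percentages, labelled as Pfs16-positive parasites.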